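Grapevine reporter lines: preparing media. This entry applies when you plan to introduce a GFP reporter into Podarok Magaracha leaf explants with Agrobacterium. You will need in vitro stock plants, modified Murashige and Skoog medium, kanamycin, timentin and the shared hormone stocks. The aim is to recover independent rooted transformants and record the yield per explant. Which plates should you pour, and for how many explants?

1. Add 2.5 mg/L benzyladenine (BA) and 0.4 mg/L indole-3-acetic acid (IAA) to the medium, leaving out indole-3-butyric acid (IBA). This choice matters most. BA with IBA regenerates most untransformed explants of this cultivar after dark preculture, yet inoculated explants under kanamycin produce fluorescent callus and no transgenic plants. Increasing IBA does not rescue them. The IAA recipe yields occasional transgenic shoots, although its doses are not a proven optimum.

2. Inoculate hundreds of explants, because no more than a few percent will produce a fluorescent shoot.

3. Use these hormones from preculture through shoot formation. After co-cultivation, add 50 mg/L kanamycin to select transformed cells and 150 mg/L timentin to suppress Agrobacterium.

4. Leave fluorescent shoots on the explant and elongate them in darkness to prepare them for rooting. Expect to lose most at this stage.

5. Enter fluorescent shoots and confirmed plants in separate columns, since the first count overstates the second. Report confirmed plants as your final yield.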